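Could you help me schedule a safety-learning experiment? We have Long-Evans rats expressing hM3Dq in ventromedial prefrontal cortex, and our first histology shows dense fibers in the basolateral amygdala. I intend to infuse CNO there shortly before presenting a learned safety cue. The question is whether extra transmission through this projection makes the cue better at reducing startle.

First measure whether CNO raises or lowers transmission at this synapse. On these terminals, hM3Dq may cut evoked currents by about a third, despite exciting cell bodies. That estimate is tentative and slice-based, and reports conflict, so check locally.

Prepare rats co-expressing channelrhodopsin, plus channelrhodopsin-only controls. In slices without prefrontal somata, record light-evoked excitatory currents for five stable minutes, add 10 μM CNO, and average the last five minutes. Evaluate 100 × (CNO − baseline)/baseline with a two-sided test. Schedule startle testing as an activation experiment only if currents increase specifically with hM3Dq.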